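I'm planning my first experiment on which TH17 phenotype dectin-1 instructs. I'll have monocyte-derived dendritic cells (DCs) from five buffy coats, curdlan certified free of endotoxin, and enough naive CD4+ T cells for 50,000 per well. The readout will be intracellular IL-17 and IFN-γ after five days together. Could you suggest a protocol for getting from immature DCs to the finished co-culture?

Stray endotoxin is the first thing that people ask about, and your certified curdlan answers them. The less obvious choice is how far the DCs' response has run when you let it act. A cell that releases its cues in sequence can teach different things at different hours, and a learner may keep its first lesson.

Here, TGF-β limits IFN-γ co-production, but the integrin needed to activate it appears only around 8 h after stimulation and peaks around 16 h. T cells added sooner probably begin differentiating without it. You would see mainly double producers and conclude that dectin-1 characteristically induces them, although longer priming gives the opposite picture.

Make priming time an explicit variable. For each donor, prepare DCs primed for 48 h, DCs primed for 3 h, and unstimulated DCs. Plate 50,000 with your T cells, and include a second set of 3 h wells containing 20 ng/ml active TGF-β1. Restimulate on day five, record total IL-17+ frequency, and divide double positives by all IL-17+ cells. Expect roughly 75% with short priming and 20% with long. If the early shortage of TGF-β is to blame, the supplemented wells should also come out near 20%.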